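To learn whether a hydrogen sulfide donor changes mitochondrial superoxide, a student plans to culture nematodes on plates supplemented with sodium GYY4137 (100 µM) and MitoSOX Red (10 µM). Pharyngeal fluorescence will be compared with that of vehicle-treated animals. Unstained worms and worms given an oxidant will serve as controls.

**Why might treated animals look dark even with unchanged superoxide?**

The donor can quench the probe before the worms take it up. Support for this is limited, so verify it locally.

**Which control would expose that?**

Neither planned control would. Use worm-free plates and buffer containing a superoxide source, and ask whether adding donor lowers the dye's blank-corrected fluorescence.

**What design avoids the shared exposure?**

Give GYY4137 first, rinse three times with M9, then stain both groups on identical plates lacking donor. This sequence needs piloting, since internalized donor might still interfere.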